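How much of an assay is decided before it starts? I have been reading that fluorescence from freeze-tested cereal leaves predicts winter survival poorly just after hardening, but better in late winter. Possibly the photosynthetic membranes must experience real frosts first.

Then there are B16F10 melanoma cells, which make poorer tumours after crowded culture despite high viability, probably through a shift towards maturity. The mechanisms needn't be related, but both materials bring their past into a standard test.

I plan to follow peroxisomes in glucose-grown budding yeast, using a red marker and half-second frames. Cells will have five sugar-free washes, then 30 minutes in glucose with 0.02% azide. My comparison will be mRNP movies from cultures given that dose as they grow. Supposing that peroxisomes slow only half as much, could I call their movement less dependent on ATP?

My two samples would have different pasts, and a common dose won't necessarily erase them. The washes are my version of the frosts or the crowding. Those cases give no direction, but for mRNPs it is known: direct azide slows them by about 60%, and azide after washing by about 30%. Delivery alone could therefore produce my supposed difference, if peroxisomes respond similarly.

I'll test both particles by both routes, with untreated and washed-then-refed controls, and compare only within a route. Because unequal acidification may explain the gap, I'll also measure ATP and cytosolic pH, and match that pH with sorbate. If sorbate reproduces the slowing, I won't need ATP loss to explain it.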